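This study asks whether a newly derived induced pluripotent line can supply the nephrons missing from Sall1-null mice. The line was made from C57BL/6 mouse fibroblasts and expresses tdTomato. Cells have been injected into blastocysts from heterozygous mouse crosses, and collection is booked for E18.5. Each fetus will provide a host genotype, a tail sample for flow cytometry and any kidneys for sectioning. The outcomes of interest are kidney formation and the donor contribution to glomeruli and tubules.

Kidney counts at E18.5 come only from embryos that implanted and lived to that day. They can mislead if the donor contribution needed for rescue also kills the embryo. This happens with rat cells in mouse hosts, where rescue takes roughly 30–40% tail chimerism and such embryos appear not to outlive E14.5. Our donor and host are both mouse, so that deadline does not apply, and collection will proceed at E18.5.

1. We will record viability and kidney number for all fetuses, and genotype sorted tdTomato-negative cells so that donor alleles cannot mask a null host.
2. We will calculate rescue as live null chimeras with at least one kidney divided by all live null chimeras, with an exact binomial confidence interval.
3. We will show tail chimerism beside each count, since a poorly colonised fetus may lack kidneys even with a competent line.
4. We will score tdTomato in WT1-positive podocytes and LTL-positive tubules directly in sections, using non-null chimeras for comparison. Collecting ducts and stroma should remain mixed, because Sall1 loss vacates the nephron progenitors.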